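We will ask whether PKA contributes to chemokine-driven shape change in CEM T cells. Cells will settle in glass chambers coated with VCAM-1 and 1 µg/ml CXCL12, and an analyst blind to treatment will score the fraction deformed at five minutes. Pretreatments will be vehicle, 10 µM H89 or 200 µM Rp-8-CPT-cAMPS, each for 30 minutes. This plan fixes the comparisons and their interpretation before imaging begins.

The primary comparison will be antagonist against vehicle in additional chambers coated with 0.3 µg/ml CXCL12, with the antagonist held at 200 µM. At 1 µg/ml, H89 blocks CEM deformation and Rp-8-CPT-cAMPS does not, although PKA contributes. On the weaker coating, the antagonist inhibits partially. Competition from extra cAMP may explain this difference but is unproven.

Each pretreatment will also be scored on VCAM-1 alone, because the antagonist rounds resting cells. For each replicate and dose, we will calculate:

Response = fraction deformed with CXCL12 − fraction deformed without CXCL12 under the same pretreatment.

Inhibition will require a clear vehicle response and a smaller antagonist response. A lower final fraction alone will not qualify, and residual deformation is expected.

For confirmation, we will disrupt PKA anchoring with Ht31 (20 µM, one hour), which prevents deformation on the full coating, alongside the inactive peptide Ht31-P.

Disagreement between the drugs at 1 µg/ml will not count as evidence of H89 acting off-target. We will interpret partial inhibition at 0.3 µg/ml, supported by Ht31, as PKA involvement.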